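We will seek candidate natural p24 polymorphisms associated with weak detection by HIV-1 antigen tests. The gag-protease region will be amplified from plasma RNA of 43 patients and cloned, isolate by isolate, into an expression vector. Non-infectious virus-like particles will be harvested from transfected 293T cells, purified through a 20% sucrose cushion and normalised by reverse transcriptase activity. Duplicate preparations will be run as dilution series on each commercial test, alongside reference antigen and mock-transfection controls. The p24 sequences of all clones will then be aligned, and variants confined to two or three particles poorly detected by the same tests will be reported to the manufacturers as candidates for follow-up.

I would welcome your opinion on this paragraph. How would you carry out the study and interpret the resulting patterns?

Following a gag sequence out of the plasma, its first hazard is miscopying during RT-PCR, which could give a clone a substitution the patient never had. With a proofreading polymerase, I would roughly expect well under one error per 700-base p24 region. An occasional clone may be affected, but you require a variant to recur in two or three independently cloned isolates that fail the same tests. Random errors are very unlikely to do that, so they should not undermine your candidate list.

In the 293T cell, Gag assembles with Gag-Pol, buds and is cleaved by the patient's protease. Gag-protease does not encode RT, so I take it your vector supplies the rest of pol in frame. Differences in frameshifting or maturation could then alter the amount of p24 per unit of RT. However, a loading difference would shift that preparation on every test, whereas an epitope change should affect particular tests. Incomplete cleavage could be more selective, but a polyclonal anti-p24 blot of the outliers would reveal it.

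Through harvest and the cold sucrose spin, p24 stays inside its envelope while free protein is largely left behind. It should therefore reach the kit's detergent with its epitopes intact.

I would run the study as planned, using single-thaw aliquots diluted in the same HIV-negative matrix. For each test, estimate the RT input needed to reach the cutoff and compare it with the panel median. Particles that are weak everywhere suggest a loading or processing difference first. Those that are weak on certain tests but normal on others suggest epitope variation, and their shared variants are reasonable candidates to report. Include subtype and linked substitutions, since related isolates will share passengers, and leave proof of causation to the follow-up.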